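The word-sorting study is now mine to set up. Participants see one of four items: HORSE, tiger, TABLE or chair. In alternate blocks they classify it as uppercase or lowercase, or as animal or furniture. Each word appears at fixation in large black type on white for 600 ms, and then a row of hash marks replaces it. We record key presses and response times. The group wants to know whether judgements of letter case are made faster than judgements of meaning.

The standard design gives every word identical settings and checks average accuracy, and its weakness is that a mask may hide some words more than others. If the hidden ones share an answer in one task, people can give that answer whenever they see nothing, and that task gains an unearned advantage. With brief exposures near threshold, I would need to measure and match present/absent detection for each word.

Here, though, the words stay at fixation for 600 ms in large black type. That is ample time to read them before the hashes arrive. The guessing gain is (c − 0.5)(b − a)/2, where a and b are the probabilities of seeing the two categories and c is the share of unseen trials given the first response. Both a and b are essentially 1, so the gain vanishes. The standard design is right, and I will proceed with it.

1. I will use the same font, size, contrast, duration and mask for all words in both tasks.
2. I will present the words equally often in random order, and counterbalance task order and key assignments across participants.
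3. I will give practice on each task and confirm that average accuracy is high. Ceiling accuracy is acceptable because speed is the outcome.
4. I will time responses from word onset and fix the rules for excluding anticipations and lapses beforehand.
5. I will take each participant's median correct response time in each task, and report the mean paired difference with its confidence interval.
6. I will compare error rates too, in case people trade accuracy for speed in one task.

No detection pilot or per-word adjustment is needed. My conclusion will concern how quickly people make these two judgements about these four plainly visible words.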